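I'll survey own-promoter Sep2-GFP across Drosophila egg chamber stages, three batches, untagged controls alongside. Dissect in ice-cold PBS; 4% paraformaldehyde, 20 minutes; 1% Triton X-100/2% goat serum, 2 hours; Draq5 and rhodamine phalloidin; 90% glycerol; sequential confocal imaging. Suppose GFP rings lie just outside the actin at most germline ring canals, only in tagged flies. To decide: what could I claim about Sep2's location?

Phalloidin marks the actin-rich inner rim of each ring canal, giving me a landmark within the same image. Could the green ring be bleed-through or autofluorescence from that bright structure? Untagged ovaries get the same fixation and phalloidin and show no rings, and the channels are scanned sequentially, so neither fits. A registration error would shift one ring sideways relative to the other, and would not produce a larger concentric ring around canals across the field.

The native promoter makes gross overexpression unlikely. Fixation comes before the long Triton step, so the protein is already crosslinked in place, and extraction is unlikely to create an ordered ring. Seeing it at most canals across three batches would make it a reproducible feature. I'll record the fraction of positive canals at each stage and show line profiles through face-on rings.

I could claim that Sep2-GFP localizes to most germline ring canals at the stages examined, forming a ring just outside the actin, consistent with the outer rim.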